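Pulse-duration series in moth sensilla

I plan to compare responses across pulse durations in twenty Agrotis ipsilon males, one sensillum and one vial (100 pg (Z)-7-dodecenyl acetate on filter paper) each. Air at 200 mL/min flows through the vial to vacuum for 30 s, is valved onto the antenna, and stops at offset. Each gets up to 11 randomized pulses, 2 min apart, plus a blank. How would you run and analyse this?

Let's budget the source first. Each 30 s flush uses 100 mL, so eleven pulses take about 1.2 L over six minutes of flow. Could that exhaust 100 pg? This acetate has low volatility, and a trace load is held by the paper. Assuming a rough half-life of an hour under flow, we lose about 7%. Even a 15-minute half-life costs only about 25%, or 0.12 log units, while responses grow over several decades of dose. Our durations probably span a hundredfold or more, and randomisation spreads any drift across them, so depletion is unlikely to change the comparison.

Does the headspace run down within long pulses? The flush exchanges a vial of a few millilitres dozens of times, so we are already near steady release. Two minutes should also allow recovery from adaptation lasting seconds to tens of seconds.

We can run this as planned, with a fresh vial per moth, a short outlet, and clean humidified air sweeping the antenna. We record valve timing and spikes from 10 s before each pulse to 30 s afterwards. Then we model peak rate, spike count and response end relative to offset against log duration, with moth as a random effect and presentation order as a covariate, using the blank to check for airflow responses.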